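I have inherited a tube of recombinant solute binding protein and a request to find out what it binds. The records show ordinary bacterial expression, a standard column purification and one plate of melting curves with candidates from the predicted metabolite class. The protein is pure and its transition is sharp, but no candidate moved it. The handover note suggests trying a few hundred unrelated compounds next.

Before ordering anything, I need to know whether that plate tested empty protein. It folded among the host's metabolites, and nothing in its history would reliably remove a tightly held one.

I am tempted to argue that millimolar ligand should stabilise it regardless. Equilibrium theory does predict that, yet these proteins can go from no response to a shift of about 10 °C after exhaustive dialysis. A larger library could simply repeat the same miss.

So I will first dialyse against about four changes of buffer with strong agitation, saving some starting material. One change may do little, since only about KD/(KD + [empty protein]) of the ligand is free to leave. Tight binding can slow removal a hundredfold or more.

Then I will repeat the very same plate, with 20–40 µM protein and 1–2 mM compounds. After that I will fill any gaps in the predicted class, because annotations identify families better than individual molecules.

If I still see nothing, I will unfold the protein in 6 M guanidine hydrochloride, refold it through two dialyses and filter it. I want a cooperative melt before rescreening, though that only tells me it has folded.

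Anything shifting by about 2 °C or more goes to isothermal titration calorimetry with its chemical relatives, as I cannot read affinity from shift size. With accurate concentrations, I expect a stoichiometry near one. A much lower value suggests occupied or inactive protein, so I would strip again and look for a rise.

Carryover is an inference from a handful of proteins, and it may not explain mine. A baseline melting temperature below that of my saved sample would support it, and mass spectrometry could test it directly.

Only if stripped protein stays silent will I turn to other classes, remembering that persistent occupancy and faulty refolding remain possible.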